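Any index with an unintended ingredient will favour the groups that have plenty of it. Take maps of biological rarity, which weight species by the inverse of their range. A species known from a single specimen gets an enormous weight, so a site can look precious just because its inhabitants are little studied.

Or take estimates of how neural activity propagates, made from slow imaging of a fixed set of cells. Small sets give low answers. An animal can outrank its neighbour simply because you captured more of its neurons.

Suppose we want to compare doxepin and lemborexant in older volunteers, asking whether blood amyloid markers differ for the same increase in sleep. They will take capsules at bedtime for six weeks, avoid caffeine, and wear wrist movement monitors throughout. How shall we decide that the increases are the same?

We are again comparing groups that may differ in an extra ingredient, and whichever has more will read high. For a wrist monitor, the counterpart of poor surveying or plentiful neurons is lying awake without fidgeting. If one drug promotes that, we could mistake unequal nights for equal ones, and wrongly discount sleep length.

Piezoelectric mouse cages overrate sleep especially under doxepin, probably through just such stillness, so their equal gains can't rule out duration. Human doses are far lower, and we have only grounds for suspicion. Mapmakers can soften their bias with a constant, but ours may differ by drug. So record overnight EEG and EMG in a subset, under placebo and each bedtime dose. Call the increases equal only when confidence limits exclude important differences in total and NREM sleep.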